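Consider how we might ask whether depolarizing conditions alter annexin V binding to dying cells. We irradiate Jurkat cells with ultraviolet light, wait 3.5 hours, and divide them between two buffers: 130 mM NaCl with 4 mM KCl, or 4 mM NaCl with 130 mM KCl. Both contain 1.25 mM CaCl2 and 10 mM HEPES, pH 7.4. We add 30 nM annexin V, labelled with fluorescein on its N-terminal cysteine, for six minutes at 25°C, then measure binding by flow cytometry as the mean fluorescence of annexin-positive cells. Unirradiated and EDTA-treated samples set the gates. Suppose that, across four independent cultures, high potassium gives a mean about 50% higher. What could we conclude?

We are using fluorescence to stand for bound protein, so we should ask whether depolarization could simply make each fluorescein brighter. For that to happen, the dye would have to sense the membrane's electric field or meet a different chemical environment. The voltage drops almost entirely across the bilayer, whereas our label sits on a protein outside it, in a salt solution that screens electric fields within about a nanometre. Fluorescein does respond to pH, but both buffers are held at 7.4 and have the same ionic strength, and neither sodium nor potassium appreciably quenches it. Nothing here could plausibly brighten the dye by half, so we can read the signal as binding.

The cells in each comparison also come from the same irradiated culture and receive the same calcium and annexin concentrations, and the increase holds across four cultures. We can conclude that depolarizing, high-potassium conditions increase annexin V binding to dying Jurkat cells, by about 50% per annexin-positive cell in this assay.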